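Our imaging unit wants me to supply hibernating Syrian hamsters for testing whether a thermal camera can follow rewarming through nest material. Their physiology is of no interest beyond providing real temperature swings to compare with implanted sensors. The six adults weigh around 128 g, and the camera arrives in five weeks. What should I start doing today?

Fully fed, they could take three months, so I need scarcity to trigger torpor. With approval for that, I'll allow three full weeks of normal meals at 5 °C and eight-hour days. At 115–135 g, with hoards removed and water available, they'll get 10 g, then 5 g, then 3 g daily. Torpor should follow in roughly ten days. That is one laboratory's timing, with the food type unclear, so I'll verify it in a pilot. Failed arousals can kill, so I need temperature logging, daily breathing checks and agreed rescue limits.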